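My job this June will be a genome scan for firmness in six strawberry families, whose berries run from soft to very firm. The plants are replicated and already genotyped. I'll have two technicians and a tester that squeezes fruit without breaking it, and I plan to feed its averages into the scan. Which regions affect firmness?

A quick scan could have me reporting no detectable loci when there are some to find. In families like mine, trained assessors' nine-point skin and flesh scores expose associations that a compression tester misses, despite correlating with it.

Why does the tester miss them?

The cause is unknown. Its readings separate genotypes, but their heritability and predictive ability aren't high. Other testers may differ, so I'll check ours by compressing each berry before the technicians, once trained, score it. Both scores stay primary unless the readings equal them in heritability and in genomic prediction of held-out genotypes.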